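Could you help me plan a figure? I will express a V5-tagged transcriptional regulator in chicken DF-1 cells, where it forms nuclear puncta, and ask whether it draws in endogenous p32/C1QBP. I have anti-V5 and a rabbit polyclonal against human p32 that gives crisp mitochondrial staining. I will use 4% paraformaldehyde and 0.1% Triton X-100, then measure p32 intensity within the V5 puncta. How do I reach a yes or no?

A quick "no" from blank puncta could mistake failed detection for absence. One polyclonal against p32, under these conditions, stains overexpressed GFP-p32 in nucleoplasm and cytoplasmic clumps but misses its nuclear puncta. The cause is unknown. Neither bright mitochondria nor successful V5 staining validates your antibody there.

1. Put GFP on the N-terminus of chicken p32 residues 76–278, since full-length protein is expected to enter mitochondria.
2. Express this alone and with your regulator.
3. Stain with your exact p32 antibody and protocol, keeping both secondaries distinguishable from GFP and each other.
4. Confirm staining of the diffuse or cytoplasmic fusion.
5. Find regulator puncta containing GFP, and check for p32 antibody enrichment.

This tests detectability and proves neither binding nor endogenous recruitment. If the antibody follows GFP there, report an endogenous negative as "no detectable enrichment". If GFP never enters them, the antibody remains unvalidated. If it misses green puncta, try another antibody, fixation or permeabilisation and recheck, though none is a proven fix. Until a check succeeds, report recruitment as undetermined.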